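What can a total leave out? A visual neuron's response to flickering bars adds together many overlapping inputs. Differences in their shapes, which could explain its preference for one direction of motion, stay hidden until inputs are mapped individually.

Likewise, thawed cartilage microtissues can score well for viability while their surface cells are dead, probably from an abrupt drop in protein osmotic pressure. The numerous interior cells mask the loss. Both totals obscure distinct parts.

**Worked case**

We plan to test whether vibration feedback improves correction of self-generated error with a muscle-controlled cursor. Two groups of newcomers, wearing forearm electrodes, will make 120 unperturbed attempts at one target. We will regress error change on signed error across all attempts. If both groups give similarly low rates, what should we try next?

This fit also merges parts, and could mask a change confined to one. Settled attempts are the hidden input or surface layer, and learning the muscle-to-cursor mapping is the remainder. In reaching, large early errors dominate and lower the rate. If they do so here, useful feedback might be dismissed.

These parts are separated in time, so reanalysis should come before new recordings. Estimate the rate from each person's steady state. Compute a robust mean of the last ten errors, add preceding trials singly, and select the window with the narrowest 95% confidence interval. Check that it is flat and near zero, since newcomers may never settle. Then repeat the regression robustly within it, including an intercept, and compare the groups again.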